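Seeing plenty of intact retroviral cores in a reaction, a hasty reader would assume good DNA synthesis. Yet some additives preserve mouse leukemia virus cores without restoring full copying of their RNA. The reason is unknown, and only DNA yield reveals the shortfall.

Counting pancreatic progenitors by two identity markers invites a similar error. Marked cells may yield few insulin producers, possibly because they are partly patterned as intestine. Both tallies record something necessary but insufficient.

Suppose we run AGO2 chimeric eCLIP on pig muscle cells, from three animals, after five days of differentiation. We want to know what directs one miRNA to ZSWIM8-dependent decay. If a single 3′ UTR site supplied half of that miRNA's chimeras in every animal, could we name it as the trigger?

This tally also records a necessary condition, and so includes cases that go no further.

| System | Counted | Wanted |
|---|---|---|
| Viral reaction | Intact cores | DNA synthesis |
| Progenitors | Marked cells | Insulin producers |
| Muscle | Ligated pairs | miRNA decay |

We could claim reproducible binding. Claiming more might credit an ordinary target and hide a rarer trigger. In mouse CLASH, abundance can predict degradation poorly, probably because the deciding feature is 3′ pairing. Results differ among labs, so test this in pig.

Filter all bound sites for a perfect seed match, at most seven consecutive mismatches following it, six consecutive pairs within the miRNA's last 13 nucleotides, and conservation of both paired segments. Rank by predicted binding energy of the 3′ region alone. Delete the top three and the abundant site separately. Removing a sole or dominant trigger should raise the miRNA, spare its passenger strand and shrink the effect of losing ZSWIM8, but a redundant one may show up only when deletions are combined.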